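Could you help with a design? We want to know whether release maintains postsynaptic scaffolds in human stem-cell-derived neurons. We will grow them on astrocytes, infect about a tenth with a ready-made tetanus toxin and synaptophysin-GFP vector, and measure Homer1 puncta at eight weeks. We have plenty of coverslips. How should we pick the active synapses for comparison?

Start with the fact that you will recognize treated cells only through a signal that must be strong enough to see. Any such requirement loses the less obvious true cases. People tracking beads on rotary molecular motors meet this when they accept only neat circles and throw away many real rotors with blurry tracks.

Your blurry tracks would be weakly expressing terminals. The toxin is catalytic, so very little is needed to cleave the release protein VAMP2. Counting those terminals as active would shrink any Homer1 difference and could make release seem dispensable.

Many terminals with no detectable GFP can lose VAMP2, so even a severe cutoff cannot certify a neighbor as active. The evidence comes from one culture system, so test the suspicion in yours by staining for bassoon and uncleaved VAMP2 alongside toxin-free coverslips. For your controls, infect sister cultures with a reporter-only virus on the same day, at similar sparseness, and measure only synapses with clearly green terminals in both groups.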